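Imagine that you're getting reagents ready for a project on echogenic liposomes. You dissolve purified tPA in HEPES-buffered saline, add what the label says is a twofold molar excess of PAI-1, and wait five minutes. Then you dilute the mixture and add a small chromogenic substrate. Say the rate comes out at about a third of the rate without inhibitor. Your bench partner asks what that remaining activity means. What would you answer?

Writing down "one third shielded" would turn an assay problem into a property of the sample. You can see the temptation. In freeze-dried echogenic liposomes, some tPA is out of PAI-1's reach and goes on cleaving small substrates. With those preparations, where results vary by laboratory, you compare inhibition before and after lysis to recognise that pool.

But look at what went into this tube. You have enzyme, inhibitor and buffer. There is no lipid to shield the enzyme and no fibrin to protect it. A true excess of active PAI-1 should remove nearly all the activity, so the everyday interpretation is correct, and something is wrong with the inhibition or the assay. A detergent tube would have nothing to open.

Troubleshoot as you always would. PAI-1 gradually converts to an inactive, latent form, so the amount on the label can overstate the amount that works. A wrong stock concentration or a dilution error can also leave you short. Tell your partner that inhibition looks incomplete, go over the arithmetic, and repeat with fresh PAI-1 dosed by its active concentration.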